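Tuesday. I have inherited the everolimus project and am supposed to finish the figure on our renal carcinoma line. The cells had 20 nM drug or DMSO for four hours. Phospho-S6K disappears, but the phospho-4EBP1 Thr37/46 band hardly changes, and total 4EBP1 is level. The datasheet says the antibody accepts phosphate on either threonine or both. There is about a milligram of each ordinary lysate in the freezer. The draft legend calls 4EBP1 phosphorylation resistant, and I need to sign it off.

Signing now could label a responding substrate resistant. Molecules going from two phosphates to one would stay in that band, so the double form could collapse while the single form makes up the signal. Evidence for such cancellation is limited, and I need to test it here by separating the forms by mass.

My lysates are unlabelled, so I will order heavy synthetic peptides for the single form, the double form and an unmodified stretch of 4EBP1. I will digest 150 µg per sample, keeping the epitope and both threonines together, spike every digest equally and desalt. Our blotting antibody, covalently coupled to beads, can capture the phosphopeptides overnight at 4°C. The unmodified peptide needs its own antibody beads. Then I wash, elute and run MALDI.

For each form, I divide endogenous/standard in everolimus by endogenous/standard in DMSO, then divide by the total-protein fold change. Replicate captures will show my noise. I will plot two fold changes, without claiming occupancy. If the double form drops, the legend gets rewritten.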